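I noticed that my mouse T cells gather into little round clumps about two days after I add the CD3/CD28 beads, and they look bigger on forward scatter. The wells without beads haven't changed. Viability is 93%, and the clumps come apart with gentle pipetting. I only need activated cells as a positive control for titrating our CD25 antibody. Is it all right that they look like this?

Yes, that is just how activated T cells should look. They cluster around the beads and each other as adhesion increases, and the higher forward scatter shows that they are becoming blasts. With 93% viability, they are ready to use, and CD25 should be high at 48 to 72 hours.

Pipette to break up the clumps, remove the beads on a magnet, and mix the activated cells roughly 1:1 with your unstimulated cells so that every tube has positive and negative populations. Add Fc block and a viability dye, then test six to eight twofold antibody dilutions, starting at twice the recommended amount. Keep the cell number and volume constant, for example 200,000 cells in 100 µl for 20 to 30 minutes at 4°C.

Draw the scatter gate wide enough to include both resting cells and blasts, and choose the lowest concentration that gives a near-maximal stain index. A few CD25-positive cells in the unstimulated sample are expected, as these are mostly Tregs.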